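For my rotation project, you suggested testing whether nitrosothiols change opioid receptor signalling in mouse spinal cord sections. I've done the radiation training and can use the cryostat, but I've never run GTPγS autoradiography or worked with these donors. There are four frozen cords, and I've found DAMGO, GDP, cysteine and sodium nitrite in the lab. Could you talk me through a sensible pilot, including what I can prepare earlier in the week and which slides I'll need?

I'd first get DAMGO working on one cord, then test S-nitrosocysteine (CysNO) on the other three. Check that they're unfixed and that we have [35S]GTPγS, unlabelled GTPγS and naloxone.

Earlier in the week, cut 20 µm lumbar sections onto charged slides, dry them and store at −80 °C. Prepare buffer (50 mM Tris pH 7.4, 100 mM NaCl, 3 mM MgCl2, 0.2 mM EGTA) and freeze DAMGO and GDP aliquots.

Use adjacent sections for duplicate basal and 3 µM DAMGO slides after each pretreatment: vehicle, 100 µM CysNO and 1 mM CysNO. Add DAMGO plus 10 µM naloxone, and a nonspecific slide with 10 µM unlabelled GTPγS.

Make CysNO just before use by mixing equal volumes of 200 mM cysteine in 0.5 M HCl and 200 mM nitrite. Keep it dark on ice, quantify at 338 nm (about 900 per M per cm), and neutralize on dilution. Old CysNO can itself suppress receptor-stimulated binding in brain sections, probably through breakdown products. Cord may behave similarly, so only use it as a negative control after checking it against vehicle.

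At room temperature, equilibrate slides for 10 minutes, pretreat for 15 in darkness and rinse. Give 15 minutes in 2 mM GDP, then two hours with GDP, 0.04 nM radioligand and drugs. Omit DTT, which reverses nitrosation. Wash twice in cold Tris, dip in water, dry and expose to film for about three days.

Compare DAMGO minus basal in the superficial dorsal horn. If CysNO changes it, test cysteine and nitrite separately next. Then check that 1 mM DTT during labelling reverses the effect and fresh S-nitrosoglutathione reproduces it.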